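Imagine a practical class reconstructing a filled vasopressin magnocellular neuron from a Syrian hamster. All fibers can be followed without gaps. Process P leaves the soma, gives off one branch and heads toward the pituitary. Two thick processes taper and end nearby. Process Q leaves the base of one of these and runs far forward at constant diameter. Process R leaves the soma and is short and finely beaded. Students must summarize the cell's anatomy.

**1. Why is it inadequate to call P the axon and everything else dendrite?**

Finding P tells you nothing about the other processes. Vasopressin magnocellular neurons in the male rat paraventricular nucleus can give off several axon-like processes from the soma or proximal dendrites. That makes it worth judging each process in this hamster cell by its complete course, followed through adjacent sections at 100×.

**2. How should each process be classified?**

P is a main axon, and its branch is a collateral. The thick, tapering processes are ordinary dendrites. Q starts independently of P and travels far without thinning, so it is an additional axon-like process. Calling it a true axon would require confirming its own initial segment. R is ambiguous, because a short run of beads fits either an axon or a dendrite.

**3. What should the summary count?**

P and Q supply two independent origins, while the collateral adds only a branch point. State the extent of the fill, and report two axon-like origins, or three if R is included, together with one collateral and two ordinary dendrites.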